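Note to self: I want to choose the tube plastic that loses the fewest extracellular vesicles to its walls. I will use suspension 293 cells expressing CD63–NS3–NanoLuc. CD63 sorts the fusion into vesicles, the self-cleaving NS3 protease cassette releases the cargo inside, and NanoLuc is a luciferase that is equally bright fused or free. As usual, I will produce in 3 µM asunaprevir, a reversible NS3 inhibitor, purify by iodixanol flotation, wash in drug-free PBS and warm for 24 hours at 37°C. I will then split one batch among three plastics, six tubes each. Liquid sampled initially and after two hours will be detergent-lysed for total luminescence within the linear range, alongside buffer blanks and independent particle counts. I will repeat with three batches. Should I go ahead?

Your comparison works if light lost from the liquid represents vesicles lost to the wall, so the question is whether the luciferase is still travelling with vesicles when you split the batch.

The strongest case against that starts with the warm incubation. It comes after flotation, and cleavage frees NanoLuc from its membrane anchor. If many vesicles ruptured during those 24 hours, soluble enzyme would remain in the preparation, and you could end up ranking plastics by how well they bind a protein. But cleavage releases the cargo into the lumen, and a folded protein of about 19 kDa does not cross an intact bilayer. Nothing in warm PBS suggests wholesale rupture. Some leakage is possible, but to mislead you it would have to supply much of the signal and favour a different plastic. Your independent particle counts should then disagree with the luminescence, so you already have a check on it.

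Asunaprevir might also linger in the membranes and leave cleavage incomplete. That would matter if you were measuring cargo release, but fused and free NanoLuc are equally bright, and detergent exposes both. Even cleavage continuing during the two hours would leave the total unchanged.

Enzyme decay could imitate adsorption, although NanoLuc is known to be stable, and a further two hours inside vesicles should cost little. Decay shared by all tubes would not reorder the plastics, and it would not lower particle counts. Similarly, the stickiest vesicles might be lost during preparation, but this is your usual procedure, so the survivors are the population you actually need to store.

Differences in expression or yield cannot favour one plastic, because each batch is divided among all three and compared with its initial samples. Six tubes capture handling variation, and three batches show whether the ranking holds between preparations.

I am fairly confident that none of these possibilities undermines the comparison. Go ahead as written, and choose the plastic that consistently retains the most luminescence, with the particle counts in agreement.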